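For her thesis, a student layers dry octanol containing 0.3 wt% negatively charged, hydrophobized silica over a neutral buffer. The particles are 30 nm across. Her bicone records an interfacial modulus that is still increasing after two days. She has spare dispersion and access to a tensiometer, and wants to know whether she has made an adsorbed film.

**What else could raise the modulus?**

Water entering octanol may aggregate the particles, which then sink onto the interface despite being repelled by it. The bicone cannot distinguish this deposit from film.

**Would presaturating the oil decide the matter?**

No. Earlier exposure to water could increase deposition, though this is inferred and needs checking.

**What should she measure?**

She should monitor cloudiness and supernatant concentration for two days in dry, partly wet and saturated oil, and dry oil over buffer, reproducing her cell's material and depth. Separately, a tension below the particle-free value supports adsorption once impurities are excluded.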